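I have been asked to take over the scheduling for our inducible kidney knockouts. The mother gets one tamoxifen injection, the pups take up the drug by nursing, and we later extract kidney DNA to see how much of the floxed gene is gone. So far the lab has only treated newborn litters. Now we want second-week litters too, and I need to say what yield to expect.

I can't just correct for bigger pups. Measured deletion can fall much faster than they grow, from tens of percent to around 1% after week one. Support beyond Pkd1 is thin, so I'll pilot our own locus on every induction day. Comparing copies inside and outside the floxed region won't resolve 1%, and leftover excised circles can pass as undeleted DNA. I'll therefore confirm every age with calibrated droplet PCR across the recombined junction, combining wells until I have at least 100 positives.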